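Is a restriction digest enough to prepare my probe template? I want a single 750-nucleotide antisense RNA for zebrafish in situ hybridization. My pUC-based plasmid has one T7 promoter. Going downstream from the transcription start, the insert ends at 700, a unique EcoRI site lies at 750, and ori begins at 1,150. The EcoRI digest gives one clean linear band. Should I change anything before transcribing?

The standard approach is to linearize and expect run-off RNA, which can fail when the transcribed stretch includes a pUC origin, where roughly half of T7 polymerases may stop. Your cut, however, comes 400 bases before the origin. The polymerase runs off without reaching it, and its presence elsewhere on the DNA does not matter.

Go ahead with the template you have. Clean up the digest, transcribe, treat with DNase, and check for the expected 750-nucleotide product on a denaturing gel as usual.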